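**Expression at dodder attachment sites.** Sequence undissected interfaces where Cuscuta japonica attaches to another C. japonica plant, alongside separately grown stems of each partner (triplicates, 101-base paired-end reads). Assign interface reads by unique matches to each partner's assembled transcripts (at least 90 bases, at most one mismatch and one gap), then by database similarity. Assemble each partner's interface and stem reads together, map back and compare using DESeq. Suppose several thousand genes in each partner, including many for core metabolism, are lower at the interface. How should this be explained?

Let's follow one read from the interface. It comes from a mixture of two plants, and we keep it for one partner if it matches that partner uniquely. That works when the partners are different species with divergent sequences. Here both are Cuscuta japonica, so most 101-base stretches will be identical or nearly so. Even a read covering one distinguishing base can match both, because we allow a mismatch. Database similarity cannot rescue it, since both plants have the same best hits.

So we discard most interface reads as ambiguous, or assign them according to accidental gaps in the two assemblies. The separately grown stems have known origins and escape this filter. When we map back, we are comparing heavily filtered interface counts with essentially complete stem counts.

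Would DESeq normalization fix that? It could if every gene lost the same fraction, but the loss varies by gene. Conserved, well-expressed genes, including those for core metabolism, will be present in both assemblies and lose nearly everything. Polymorphic transcripts, or those assembled in only one partner, will retain more and may even appear induced. This can readily affect thousands of genes in both partners, and it will repeat across triplicates. Real changes at the attachment may exist, but we cannot pick them out from these counts.

We should therefore explain the decrease as most likely an artefact of read assignment, and draw no conclusion about metabolic suppression. We can check by mixing the two partners' stem reads computationally and passing them through the interface pipeline, which should reproduce much of the decrease. Then we should map all samples identically to one common reference and compare the whole interface with the stems. For partner-specific expression, we need laser microdissection or genetically distinct partners analysed at known distinguishing variants, with the stems treated the same way.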